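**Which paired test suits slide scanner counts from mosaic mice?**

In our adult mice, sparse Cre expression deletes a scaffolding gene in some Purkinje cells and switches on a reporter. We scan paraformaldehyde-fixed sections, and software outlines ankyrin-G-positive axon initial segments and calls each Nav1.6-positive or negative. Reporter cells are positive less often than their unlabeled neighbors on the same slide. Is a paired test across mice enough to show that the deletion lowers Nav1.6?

Pairing handles variation between mice and slides, but it cannot tell missing channel from undetected channel. Paraformaldehyde or a weak antibody can leave Nav1.6 unseen more often in one genotype, even in adjacent cells, and software inherits that error. Restain before claiming lower levels, as the whole effect may go away.

Perfuse more mice with PBS, then 3% glyoxal, 0.75% acetic acid and 20% ethanol, pH 5.0, and leave the brains in that fixative overnight. Try Nav1.6 antibodies and dilutions on control cryosections until almost every Purkinje segment labels. Make sure your reporter is still detectable too.

Next, costain for Kv1.2 and have the software search within the pinceau, the basket cell structure wrapping each Purkinje initial segment. An ankyrin-G mask easily picks up the many unrelated segments in the granule layer. Check that both cell populations retain pinceaux, compute the percentage of those sites positive for Nav1.6 for each population in each mouse, and run your paired test on those values.

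Evidence for glyoxal alone is thin. To isolate its effect, swap fixatives while leaving the antibody and segmentation unchanged.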